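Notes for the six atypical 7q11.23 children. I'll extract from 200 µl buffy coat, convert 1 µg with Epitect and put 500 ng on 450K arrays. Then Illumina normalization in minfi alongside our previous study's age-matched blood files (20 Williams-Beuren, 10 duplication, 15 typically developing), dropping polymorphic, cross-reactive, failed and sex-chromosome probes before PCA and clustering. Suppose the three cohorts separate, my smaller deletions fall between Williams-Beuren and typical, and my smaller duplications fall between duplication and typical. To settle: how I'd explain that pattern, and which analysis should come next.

The six new samples differ from the references in processing batch as well as genotype, and Illumina normalization will not remove all of that difference. However, an additive batch effect would push all six in the same direction. Here the deletions and duplications depart from typical in different directions, each toward its matching cohort, which a shared offset cannot readily explain.

Batch could instead compress methylation differences, making full profiles look partial. That would require losing a substantial fraction of the signal, which is unlikely with successful conversion and normal intensities, and it would also show at CpGs unrelated to 7q11.23.

Buffy coat and whole blood supply essentially the same leukocyte DNA. Individual cell proportions could shift a child's position, but are unlikely to sort six children by the direction of their copy-number change. Estimated cell fractions can check this.

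The likeliest explanation is therefore a partial dosage signature: several genes in the interval contribute to methylation elsewhere in the genome, and smaller rearrangements alter only some of them. Intermediate positions alone do not show which genes matter, or whether the effect scales with length.

The next analysis should relate gene content to methylation. Signature CpGs should be defined in the reference cohorts alone, adjusting for age, sex and cell composition and excluding the rearranged interval. Each child can then be scored against them and compared by breakpoints, particularly inclusion of BAZ1B, GTF2I and GTF2IRD1. The useful question is whether all signature sites shift partway or whether distinct subsets shift fully with particular genes. With six children, those assignments will be candidates for follow-up.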